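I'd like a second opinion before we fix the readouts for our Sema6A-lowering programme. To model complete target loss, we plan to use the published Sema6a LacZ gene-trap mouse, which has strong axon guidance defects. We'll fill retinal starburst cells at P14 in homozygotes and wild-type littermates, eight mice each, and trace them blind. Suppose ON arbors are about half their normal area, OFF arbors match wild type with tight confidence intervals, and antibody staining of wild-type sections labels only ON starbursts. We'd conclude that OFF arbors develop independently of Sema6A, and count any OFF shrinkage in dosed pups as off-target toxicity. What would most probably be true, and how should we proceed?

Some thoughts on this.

Blind tracing, littermates and tight intervals make a missed large effect unlikely, provided the mouse is your statistical unit. I would believe that OFF arbor area is normal in this line at P14. The harder step is getting from there to independence from Sema6A.

The staining shows where protein is abundant enough to detect, but Sema6A is a surface ligand that acts on neighbouring cells. OFF starbursts carry its receptor, plexin A2, and their processes lie close to ON processes early in development. Separation of the two layers depends on this signalling, so unstained OFF cells can still respond to its loss. Staining at one age could also miss weak or earlier expression.

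Shouldn't the mutant have revealed any such dependence in arbor area? It should if it is equivalent to removing the protein. A gene trap, though, relies on splicing into an inserted cassette and leaves the downstream exons in place. Cells can splice around it to differing degrees, and this kind of trap also makes a fusion containing part of Sema6A. Strong guidance defects and halved ON arbors show that sensitive processes fail, while a little residual activity might still suffice for OFF growth. Lowering the protein abruptly in pups could also differ from lifelong deficiency, during which neighbouring cells can adjust.

My reading is that ON arbors are very probably more sensitive, while OFF independence remains unproven. I can't confidently predict OFF shrinkage after complete loss, but it is plausible enough that your toxicity rule could discard a compound for working well. Keep OFF area as a readout without that automatic label, and model complete loss with a verified deletion allele. If dosed pups show OFF shrinkage, dose the deletion homozygotes too, since further shrinkage with no target present would justify calling it off-target.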